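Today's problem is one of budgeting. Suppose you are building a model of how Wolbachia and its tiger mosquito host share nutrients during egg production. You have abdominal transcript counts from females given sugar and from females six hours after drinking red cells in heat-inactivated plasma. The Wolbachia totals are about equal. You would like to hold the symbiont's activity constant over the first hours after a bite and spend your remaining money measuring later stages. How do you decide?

Blood components keep working in a mosquito's gut for hours, and heating disables some of them. A heated meal can leave Wolbachia transcripts flat where unheated plasma raises them, so your constant might reflect meal preparation.

Test that first. Divide each donor's plasma, give half 56°C for 30 minutes, and keep half fresh. Combine each 1:1 with identical washed cells, and feed both beside sugar. Base the model on unheated versus sugar, with its confidence interval. The evidence covers few conditions, so let unheated versus heated reveal the effect in your mosquitoes.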